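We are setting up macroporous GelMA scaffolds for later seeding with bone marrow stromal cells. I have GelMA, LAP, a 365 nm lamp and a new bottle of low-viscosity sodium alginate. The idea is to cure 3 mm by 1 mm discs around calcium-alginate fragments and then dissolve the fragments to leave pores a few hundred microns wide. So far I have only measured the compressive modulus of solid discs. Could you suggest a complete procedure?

The natural first attempt is to use the alginate straight from the bottle and wash with citrate, but that can leave it sitting in your pores. Citrate releases the calcium without cutting the polymer, and long chains probably cannot pass readily through cured GelMA. Your grade could be about 170 kDa despite its label. Bring it down to roughly 16 kDa first.

**Shorten the chains.** Stir an aqueous 20 mg/mL solution for three days at 80 °C under a cover. Dialyze against water using a 3.5 kDa membrane, because the shortened material may slip through a 12–14 kDa one. Then freeze-dry. A 20 g batch takes 8–10 days to dry, so consider making less.

**Make the fragments.** Redissolve to 20 mg/mL, set in 13 mg/mL calcium chloride and blend for 30 seconds. Collect the fragments with a gentle five-minute spin, discarding the liquid.

**Form the discs.** Combine 10% w/v GelMA containing LAP with 1.6 g of wet fragments per 100 mg of dry GelMA. Cast 1 mm deep, cool for 15 minutes at 5 °C, and illuminate for ten minutes at 10 mW/cm².

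**Leach them.** Use 55 mM sodium citrate in phosphate-buffered saline at 37 °C for 48 hours, and rinse well before seeding. If you ever embed cells, stop at 20 minutes and accept some residue.

**Confirm removal.** Experience elsewhere is mixed, and no firm size threshold is known. Prepare pilot discs from heated and unheated fluorescein-labeled alginate, and image through the middle before and after the leach. If the heated version stays bright, extend the leach and measure its size by gel permeation chromatography if you can.

Expect a modulus below a tenth of your solid value, whether or not removal is complete. Whether the pores connect needs its own test.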